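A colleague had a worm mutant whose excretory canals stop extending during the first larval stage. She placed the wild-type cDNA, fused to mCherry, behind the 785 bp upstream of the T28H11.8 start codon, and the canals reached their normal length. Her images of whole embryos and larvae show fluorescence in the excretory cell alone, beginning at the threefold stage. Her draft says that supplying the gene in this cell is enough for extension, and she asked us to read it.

The sentence can stand. Such claims become doubtful when the promoter is also active elsewhere while the gene is working. This happens with pgp-12 and glt-3, whose reporters label additional embryonic tissues, leaving open whether those tissues supplied an early rescue. The remedy is to inspect the relevant stages and use a cleaner driver. Her construct already uses the T28H11.8 fragment, and her images cover both embryogenesis and larval extension without revealing another source. She should submit the rescue with its usual interpretation, that the gene acts cell-autonomously.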